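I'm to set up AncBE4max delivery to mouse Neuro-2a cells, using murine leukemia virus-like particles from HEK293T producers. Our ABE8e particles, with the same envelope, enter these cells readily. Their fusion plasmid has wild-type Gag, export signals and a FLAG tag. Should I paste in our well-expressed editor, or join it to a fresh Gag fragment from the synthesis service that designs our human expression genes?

Entry into mouse cells would be most people's worry, but this envelope already gets in.

What separates the options is the DNA upstream of the editor. Both encode the same protein, but when two parts share a reading frame, either part's sequence can set the output of the whole. Pasting keeps Gag's viral codons. ABE8e may simply be quick enough to manage on a small load, whereas I could see poor cytosine editing and waste months on uracil repair.

Native Gag can restrict how much AncBE4max gets packaged, probably through weaker expression of the fusion, so I'll order the fragment. I'll specify human codons, since the producers do the translating, and keep the amino acids, signals, cleavage site, tag and helper as they are. The pasted version will be my control, produced alongside. I'll compare editor-to-p30 ratios by ELISA, run dose curves, and test several sites at a matched dose before judging the deaminase.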